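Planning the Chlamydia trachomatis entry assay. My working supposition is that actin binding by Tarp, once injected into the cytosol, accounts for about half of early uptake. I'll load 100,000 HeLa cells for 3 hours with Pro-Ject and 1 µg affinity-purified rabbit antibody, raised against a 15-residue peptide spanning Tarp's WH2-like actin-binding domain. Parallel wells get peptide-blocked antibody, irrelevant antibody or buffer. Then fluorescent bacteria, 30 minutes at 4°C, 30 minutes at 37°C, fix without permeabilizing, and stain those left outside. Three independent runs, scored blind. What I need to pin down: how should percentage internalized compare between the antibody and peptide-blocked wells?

I first wonder whether enough antibody will be waiting when Tarp arrives. One microgram across 100,000 cells is roughly 40 million molecules per cell, so even 1% cytosolic delivery should greatly exceed the Tarp injected by a few bacteria. Uneven loading and Tarp's rapid action could still leave the block incomplete, shrinking the effect without reversing it.

Could the antibody also inhibit host WH2 proteins such as WAVE2? Peptide blocking would relieve that too, so it wouldn't expose the problem. However, the antibody would need to bind those native proteins well enough to disable much of their activity. WH2 motifs share a helix and a few key residues but otherwise diverge considerably, making that unlikely for an affinity-purified antibody against this short bacterial sequence. A blot of uninfected HeLa lysate would be a reasonable specificity check.

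On your supposition, I expect lower internalization with antibody, approaching half the peptide-blocked value if neutralization is efficient. As a rough illustration, if 60% of cell-associated bacteria are inside in peptide-blocked wells, I'd expect about 30–40% with antibody. Peptide-blocked, irrelevant-antibody and buffer wells should resemble one another, and total attachment should change little.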